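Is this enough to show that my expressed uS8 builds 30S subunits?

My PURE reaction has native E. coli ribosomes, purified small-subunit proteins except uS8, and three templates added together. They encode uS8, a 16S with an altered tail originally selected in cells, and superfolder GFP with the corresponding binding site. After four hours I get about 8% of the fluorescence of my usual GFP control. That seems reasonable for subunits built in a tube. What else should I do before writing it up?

Native ribosomes alone might give you that much. Leak through published orthogonal Shine–Dalgarno (SD) sites ranges from undetectable to roughly 10%, and nobody has established why labs disagree. The first two steps matter most.

1. Test your reporter and a normal-SD reporter with native subunits and engineered subunits in separate tubes. Include a blank containing no 16S. For leak, divide native output on your reporter by native output on the normal one. For discrimination, divide engineered output on your reporter by native output on it.

2. If your pair leaks, try giving GFP the pyrimidine-rich complement of the standard strong SD and giving 16S the complement of its native anti-SD. Make sure they pair antiparallel at the original distance from the start codon. Leak can fall to assay background, about 2%. That estimate comes from a single system, and cytosine-rich sites can be quite active, so repeat step 1 with your own leader.

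3. Pick the pair with little leak and strong discrimination, even if it is dimmer. Complemented subunits translate assorted SDs, which does no harm here. You just need native ribosomes to ignore GFP.

4. Leave a normal SD on uS8. Start with native 30S at only 0.03 µM, 50S at 0.3 µM and each supplied protein at 0.5 µM. Include purified bS1, which the complemented pair needs. Use 20 nM 16S template, 2 nM GFP template and 4 nM uS8 template.

5. Make uS8 for two hours before starting rRNA transcription. It binds early, and late uS8 gives almost no active subunits, which is another reason to question your present signal.

6. Follow fluorescence for four hours at 37 °C. The full mixture minus 16S template should stay at background. Compare wells with and without uS8 template too, bearing in mind that an extra template competes for resources.

A signal that depends on both templates, from a reporter that native ribosomes ignore, would support your claim.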